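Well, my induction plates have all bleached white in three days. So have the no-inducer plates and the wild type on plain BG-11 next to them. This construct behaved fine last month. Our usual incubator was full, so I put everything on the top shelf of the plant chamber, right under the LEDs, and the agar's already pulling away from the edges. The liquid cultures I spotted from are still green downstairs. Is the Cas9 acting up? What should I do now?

This is almost certainly the plant chamber, since the wild type bleached too and has no Cas9. Too much light is the likeliest cause, with drying and possibly heat adding to it. The shrinking agar shows that the plates are losing water.

1. Start again from the green liquid cultures, and subculture them as a backup. Fully white spots are unlikely to recover, and any survivors would make a poor editing experiment.
2. Use fresh, thick plates, about 35 to 40 ml each, with fresh inducer and antibiotic.
3. Use your usual incubator if you can. Otherwise, choose a lower shelf and measure the light at plate level. Match your usual setting, or aim for about 30 to 50 µmol photons per square meter per second, shading with white paper or mesh. Keep them dimmer for the first day.
4. Leave a thermometer in water beside the plates, aiming for your normal temperature, typically 30 °C. Check the chamber's day and night program too.
5. Wrap the plates in micropore tape and put them in a loosely covered clear box with a dish of water, away from the fan.

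Include the same controls. If the wild type bleaches again, compare plates in both locations to separate the chamber from a bad batch of medium. Suspect Cas9 only if the controls stay green, remembering that some killing on inducer is expected.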